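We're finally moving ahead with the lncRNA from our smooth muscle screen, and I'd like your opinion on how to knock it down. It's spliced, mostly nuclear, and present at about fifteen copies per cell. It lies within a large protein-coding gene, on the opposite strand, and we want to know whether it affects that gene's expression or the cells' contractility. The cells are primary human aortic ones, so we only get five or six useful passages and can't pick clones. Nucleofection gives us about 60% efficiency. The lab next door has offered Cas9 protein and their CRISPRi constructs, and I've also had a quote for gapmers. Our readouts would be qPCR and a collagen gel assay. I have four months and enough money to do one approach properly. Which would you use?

I'd use gapmers. RNase H works well on nuclear RNA, needs no cloning or selection, and leaves the host gene's DNA intact. A Cas9 deletion could remove its regulatory elements, and CRISPRi could repress it directly, confounding your main question.

1. Screen five or six gapmers plus two matched negative controls, starting at 10 to 50 nM by lipid transfection. Exclude off-target matches in introns as well as exons. If lipid is toxic, try free uptake at 1 to 5 µM, or nucleofection.
2. Favor exons toward the 3′ end, because cutting near the 5′ end can also terminate transcription.
3. Keep two or three that give at least 70% knockdown at 48 hours. Measure across the lncRNA's splice junction, since an unspliced amplicon would also detect host pre-mRNA.
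4. Measure host mRNA and pre-mRNA, plus ACTA2, CNN1 and MYH11. For full-length host mRNA, put the forward primer in a host exon before the lncRNA's promoter and the reverse in one after it. Such promoters can also drive a sense RNA that splices onto the host's remaining exons and inflates 3′ assays, which you can check for in stranded RNA-seq. Believe effects shared by independent gapmers.
5. Cast gels at about 48 hours with equal viable cell numbers, and check knockdown and viability at the end, because toxicity looks like weak contraction.

Bank early-passage cells now, allow a month for screening, and spend the rest on replicates, ideally in three donors.

CRISPRi would be better if you suspected the act of transcription mattered and the promoter were well clear of host regulatory elements. A negative gapmer result leaves that possibility open.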